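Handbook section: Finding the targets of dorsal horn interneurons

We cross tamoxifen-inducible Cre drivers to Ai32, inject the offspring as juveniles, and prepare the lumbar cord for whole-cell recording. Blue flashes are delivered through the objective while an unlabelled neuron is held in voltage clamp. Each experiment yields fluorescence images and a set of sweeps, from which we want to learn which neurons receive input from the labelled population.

1. Wait at least three weeks after tamoxifen. At one week, even fluorescent cells may stay below threshold, probably because opsin is still accumulating, so real connections look absent.
2. Patch labelled cells and confirm that your mapping flash fires them from rest. The suggested wait rests on only one driver.
3. Count spikes per flash at 0.1, 2 and 10 Hz, even with constitutive drivers. Some populations falter at 2 Hz, while others, under different conditions, follow 10 Hz.
4. Map at a rate they follow, starting at 0.1 Hz, because a silent target is informative only if its potential inputs fired.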